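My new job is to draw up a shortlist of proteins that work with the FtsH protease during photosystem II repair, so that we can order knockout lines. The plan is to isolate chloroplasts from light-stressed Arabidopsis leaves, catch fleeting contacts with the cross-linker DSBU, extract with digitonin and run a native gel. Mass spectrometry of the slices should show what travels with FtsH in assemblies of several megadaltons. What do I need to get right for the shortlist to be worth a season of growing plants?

I can only shortlist proteins that reach the gel, so extraction matters most. When these chloroplasts receive DSBU first, digitonin recovers less protein as the dose rises, and by 5 mM I should expect a blank lane. Cross-linking after solubilization avoids that loss, but my fleeting contacts might be gone by then. Dodecyl maltoside (DDM) is a weak fallback, since it gives relatively little above 2 MDa even after 1 mM DSBU.

That leads me to SDS, which I would normally avoid because it breaks complexes apart. After cross-linking, it gives more protein and more identified links at an apparent 2–9 MDa than the mild detergents. That ranking hasn't been replicated, so I will build in a check.

1. I will treat the isolated chloroplasts with 1 mM DSBU for 2 hours at room temperature.
2. I will extract with 1% (w/v) SDS for 20 minutes, also at room temperature.
3. I will start with a large-pore gel, 0.1% SDS in the cathode buffer and no Coomassie in the sample or buffer.
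4. Since SDS lanes stain faintly, I will judge them by mass spectrometry, looking for FtsH subunits traveling together and for cross-linked peptides in the upper slices.
5. I will also make digitonin and DDM extracts, clear them and add SDS. These will share a gel with the direct SDS extract and an SDS sample without DSBU. Extra DSBU-dependent material high in the direct lane would support better recovery, while the same pattern from a mild extract would point to altered migration.

SDS may just slow ordinary complexes, so I must call every mass apparent and cannot infer extra partners from position alone. Nor will I reject a candidate just for lacking a link, since even abundant complexes can show none.

I will switch to SDS and order lines first for proteins that both migrate with FtsH and cross-link to it.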